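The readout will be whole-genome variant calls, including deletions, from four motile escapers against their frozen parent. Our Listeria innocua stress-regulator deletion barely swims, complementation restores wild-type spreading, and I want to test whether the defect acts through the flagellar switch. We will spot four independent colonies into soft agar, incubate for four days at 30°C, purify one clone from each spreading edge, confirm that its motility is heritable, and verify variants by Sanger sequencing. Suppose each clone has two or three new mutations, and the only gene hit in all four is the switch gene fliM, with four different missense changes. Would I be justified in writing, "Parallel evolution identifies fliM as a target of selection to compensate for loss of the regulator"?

Your sequencing would show which mutations are present in cells that reached the edge, so the first question is whether fliM could recur by chance. With two or three mutations per clone among roughly 3,000 genes, hitting the same gene four times is extremely unlikely. Separate founding colonies and four different substitutions also argue against a shared pre-existing variant or a single hotspot, while the parental comparison and Sanger sequencing cover calling errors. Selection on fliM would be well supported.

The words "to compensate for loss of the regulator" go further, because they say why it was selected. Would you get the same result with the regulator intact? You might. Four days in soft agar rewards anything that spreads faster, and spreading depends on how often cells reorient and free themselves from the gel. Missense changes in FliM can alter that switching behaviour, so they could improve migration in wild-type cells too. They could likewise help your mutant even if its real defect lay in flagellar number or energy supply.

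Complementation shows that the deletion causes the defect, and heritability shows that escape is stable, but neither distinguishes compensation from general adaptation to agar. Evolving the wild type alongside would help, although an absence of fliM hits would be ambiguous because a fast-moving front gives new mutants less chance to escape. The more direct test is whether the same alleles help disproportionately when the regulator is missing.

So the sentence would not yet be justified. Write, "Parallel evolution identifies fliM as a target of selection for increased spreading in soft agar in the deletion background." Before claiming compensation, rebuild the alleles in both the deletion and wild-type backgrounds and compare spreading rates with their parents. Similar proportional gains would suggest general adaptation, whereas rescue specific to the deletion would support your link to the switch.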